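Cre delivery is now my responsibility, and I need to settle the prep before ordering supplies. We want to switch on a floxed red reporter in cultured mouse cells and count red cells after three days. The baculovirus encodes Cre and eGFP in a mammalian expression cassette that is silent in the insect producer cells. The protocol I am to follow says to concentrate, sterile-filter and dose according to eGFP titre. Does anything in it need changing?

What has to be inside the particles for this to work? That decides whether I care about the filter. When baculovirus carries passively loaded protein, as is established for mCherry, filtering the concentrate severely lowers protein delivery while the gene titre stays nearly the same. If I were relying on ready-made Cre, I would treat that as a risk.

But this cassette is silent in the producer cells, so there is no Cre protein to load or lose. The mouse cells will make all of it from the DNA they receive. This is plain gene transfer, for which a final filtration is reasonable, and the eGFP titre measures delivery of the very cassette I need.

The protocol can stand. I will clarify the harvest, pellet the virus, resuspend it in cold sterile PBS and filter the concentrate as written. Then I will titrate the filtered stock by eGFP at 24 hours, use that figure to dose the reporter cells, and count the red ones on day three.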